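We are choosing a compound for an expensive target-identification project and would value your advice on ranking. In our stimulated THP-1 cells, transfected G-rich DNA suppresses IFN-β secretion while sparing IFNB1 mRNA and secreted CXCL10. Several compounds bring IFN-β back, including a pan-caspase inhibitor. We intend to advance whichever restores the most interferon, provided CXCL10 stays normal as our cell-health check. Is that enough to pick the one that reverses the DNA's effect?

That ranking could select a compound that repairs nothing. The DNA may be shutting down translation globally, which CXCL10 can escape, so badly stressed cultures could pass your health check.

Establish the defect first. Compare stimulated cells given G-rich DNA or an equal mass of a control with terminal thymines replacing guanines, alongside untreated cells. At about eight hours, add 100 µg/ml cycloheximide and profile polysomes on 10–50% sucrose gradients. Quantify transcripts in about four equally spiked fractions, dividing each 2^(Ct_spike − Ct_target) by the sum across fractions. Polysome loss with lighter IFNB1 and heavier CXCL10 indicates shutdown with escape.

If this holds, measure IFNB1 mRNA, viability and protein synthesis for every compound. For synthesis, apply 1 µg/ml puromycin for ten minutes at about six hours, then immunoblot and normalize to total protein. Caspase inhibition can restore secretion by greatly increasing interferon mRNA while translation and viability remain poor.

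Advance compounds that restore synthesis, and confirm that IFNB1 returns to polysomes. Interpret their targets cautiously, because shutdown could either cause or follow cell death.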